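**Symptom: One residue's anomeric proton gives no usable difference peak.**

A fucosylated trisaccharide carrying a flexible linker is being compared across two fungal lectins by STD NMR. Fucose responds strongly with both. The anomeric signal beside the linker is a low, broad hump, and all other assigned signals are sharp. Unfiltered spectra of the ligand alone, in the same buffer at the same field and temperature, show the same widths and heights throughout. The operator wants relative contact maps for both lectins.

The usual procedure is to normalize measurable STD effects to the strongest one, which misleads if binding has broadened an important residue out of view. Severe, selective broadening that appears only with protein indicates probable involvement and calls for a qualitative interpretation.

That failure does not apply here. The hump is equally broad without lectin, and neither protein changes the other lines. It is a property of the free ligand, possibly caused by interconverting linker conformers, and provides no evidence of binding.

**Action:** Proceed with percentage maps for both proteins.

1. Label the broad anomeric proton "undetermined." Do not enter zero for it or mark it as a contact.
2. Calculate (I_off − I_on)/I_off for each remaining resolved proton, including sharp protons on the same residue.
3. Set the highest value for each lectin to 100% and scale the rest accordingly. Use initial slopes if you have build-up data.
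4. Compare the two maps directly, reporting "no contact detected" for residues that are sharp and show no STD.

The hump gives no reason to run competition or temperature experiments before mapping.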